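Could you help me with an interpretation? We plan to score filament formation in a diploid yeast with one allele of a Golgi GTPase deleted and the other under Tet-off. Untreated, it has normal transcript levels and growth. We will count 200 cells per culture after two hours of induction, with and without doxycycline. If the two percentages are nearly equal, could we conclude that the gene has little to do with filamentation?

Consider what your untreated cells have already been through. When the making of a baseline shifts it toward the outcome under test, subtracting it removes some of the real effect. Geochemists meet this when they estimate weathering products by subtracting what can be extracted from fresh crushed rock. Crushing probably creates reactive surfaces, so the starting material can yield more than the weathered sample and conceal anything newly formed.

Strain construction is your crushing step. It cost the cells one allele and the gene's native regulation. If that has already spoiled filamentation, doxycycline has little left to remove, and you would dismiss a gene that matters.

A Tet-off strain can be a partial loss-of-function mutant without any repressor, and normal transcript and growth don't exclude it. Equal percentages would show only that repression changes this strain little. To say more, integrate the gene with about 1 kb of each native flank into your strain. Score this add-back, the conditional strain and the wild-type parent together, with and without doxycycline, in independent cultures. If untreated conditional cells filament less than the parent and the add-back restores them, the gene affects filamentation even though doxycycline adds nothing.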